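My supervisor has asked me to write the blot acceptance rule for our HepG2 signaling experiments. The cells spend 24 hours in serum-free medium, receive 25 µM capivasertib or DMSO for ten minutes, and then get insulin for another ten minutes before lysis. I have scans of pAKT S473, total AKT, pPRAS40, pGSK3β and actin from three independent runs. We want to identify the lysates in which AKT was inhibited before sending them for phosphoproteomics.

Can I expect total AKT to stay constant? Many hours with an ATP-competitive inhibitor can lower it, and a rule demanding equal bands would then reject good samples. Here, though, the 24-hour step is serum starvation, shared by both groups. The drug is present for only twenty minutes, which is too brief for appreciable protein loss. I will use the ordinary rule.

1. I will compare each treated lysate with the insulin-stimulated DMSO sample from the same run and membrane, using unsaturated scans so that intensity tracks amount.

2. I will check that actin is even and total AKT is similar between the lanes. If AKT is unexpectedly weak, I will inspect the transfer and sample handling and rerun the blot.

3. I will divide pPRAS40 and pGSK3β by actin and express each relative to DMSO. Both are direct AKT substrates and respond quickly, so they should show whether the drug blunted the insulin response.

4. I will report pAKT/total AKT in the normal way, since its denominator should be stable. Capivasertib can raise pAKT while the kinase is inactive, so a strong band does not mean that treatment failed. The existing scans will show what to expect with insulin present.

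5. I will use those three runs to set the required drop in substrate phosphorylation and the tolerance for total AKT, adding side-by-side DMSO replicates to measure ordinary scatter. Treated samples should pass, and one DMSO sample scored against another should fail.

6. I will fix the limits before any phosphoproteomics results arrive.

The rule will read: "Accept when pPRAS40 and pGSK3β are reduced relative to insulin plus DMSO, with actin and total AKT within normal replicate variation."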